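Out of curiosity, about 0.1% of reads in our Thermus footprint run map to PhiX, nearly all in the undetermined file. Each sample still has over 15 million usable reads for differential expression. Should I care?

No, that's normal. PhiX is routinely spiked into Illumina runs as a control, and because it has no sample index, it lands in the undetermined file. The few reads assigned to your samples won't map to Thermus, so they won't affect your gene counts. Over 15 million usable reads per sample is plenty, so go ahead with the differential expression.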